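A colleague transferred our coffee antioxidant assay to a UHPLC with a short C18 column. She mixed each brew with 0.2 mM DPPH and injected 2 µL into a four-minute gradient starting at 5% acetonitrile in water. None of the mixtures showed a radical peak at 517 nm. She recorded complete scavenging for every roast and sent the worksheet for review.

The 95% water at injection undermines her conclusion. Water-rich separations reduce DPPH without any coffee, and a short run offers little protection.

She should inject coffee-free DPPH at 0.5 to 3 mM, keeping her gradient and injection volume, and follow the ratio of the radical area (517 nm) to the reduced-form area (330 nm). The brews should then be retested at a concentration beyond where this ratio stops climbing, with the detector unsaturated. Although 2.5 mM is a sensible starting point, it comes from a different system, so she needs her own threshold.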